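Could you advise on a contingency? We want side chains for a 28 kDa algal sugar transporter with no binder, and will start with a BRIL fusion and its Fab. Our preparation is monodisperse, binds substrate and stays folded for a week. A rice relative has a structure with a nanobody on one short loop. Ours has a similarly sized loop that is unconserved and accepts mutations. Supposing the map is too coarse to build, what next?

Most people would blame a deteriorating sample, but a week of folded, monodisperse protein argues against that. Think instead about locating one object by tracking another. This works only as well as the two keep their relative positions, and extra weight on the tracked object cannot fix a loose connection. Your software would follow BRIL and its Fab, so bending at the fusion would probably be what blurred the transporter. You could then spend months on more images, or abandon a tractable protein.

I would give your transporter the rice protein's epitope. Overlay the two and exchange the entire epitope-bearing segment, crossing over where the backbones agree, keeping helical register and adding no linkers. Mutate neighbouring positions to recreate the loop's original supports and nanobody contacts. Then enlarge the nanobody with the universal Fab, NabFab, by copying in the Fab-contacting framework residues of TC-Nb4. Include the anti-Fab nanobody that stiffens the elbow.

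Such grafts can reach side-chain detail, but support is limited to one protein of another fold. Check activity against wild type and coelution of all four parts, then see whether the transporter's helices sharpen in pilot data.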